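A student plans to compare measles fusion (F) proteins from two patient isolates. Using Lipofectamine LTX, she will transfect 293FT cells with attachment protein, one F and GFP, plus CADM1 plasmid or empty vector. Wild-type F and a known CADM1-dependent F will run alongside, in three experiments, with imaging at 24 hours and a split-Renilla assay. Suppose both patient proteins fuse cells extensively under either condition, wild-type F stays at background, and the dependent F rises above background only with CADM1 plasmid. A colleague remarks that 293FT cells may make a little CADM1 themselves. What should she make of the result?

The colleague's point matters because empty vector means no added CADM1, which is not necessarily the same as no CADM1. If the endogenous protein were abundant enough to trigger fusion, a CADM1-dependent F could appear independent.

The experiment already tests that possibility. The known dependent F sits in the same cells, with the same attachment protein and the same endogenous CADM1, yet stays at background with empty vector. Its response to the plasmid shows that it is functional and that the assay detects CADM1-triggered fusion. Whatever the cells make is therefore too little to support ordinary CADM1-dependent fusion. Wild-type F remaining at background also argues against a conventional measles receptor or transfection toxicity explaining the syncytia.

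For endogenous CADM1 to account for the result, both patient proteins would have to fuse extensively at a level that produces no detectable response from the dependent control. That is not strictly excluded, but it requires a very large difference in sensitivity, which would itself be a distinct phenotype. The simpler explanation is that these F proteins are more readily triggered and do not need that assistance. A CADM1 knockout would be needed only to claim that the protein is entirely dispensable.

A smaller limitation is that extensive fusion at 24 hours may be near the assay's ceiling. This could conceal further enhancement by CADM1 or a difference between the isolates, but it cannot explain away fusion in the empty-vector wells.

She should conclude that both patient F proteins are hyperfusogenic relative to wild type and, together with the attachment protein, fuse 293FT cells without added CADM1, unlike the dependent control. The possibility of a little endogenous CADM1 does not overturn that reading.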